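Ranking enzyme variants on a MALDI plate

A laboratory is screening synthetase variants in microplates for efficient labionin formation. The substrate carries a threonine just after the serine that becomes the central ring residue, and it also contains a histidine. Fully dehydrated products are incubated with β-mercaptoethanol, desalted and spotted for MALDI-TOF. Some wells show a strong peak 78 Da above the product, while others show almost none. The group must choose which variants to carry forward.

Picking the wells with the least adduct could discard the best cyclases. That choice assumes that all labeling comes from leftover dehydroalanine (Dha). Here the threonine becomes dehydrobutyrine (Dhb), which reacts poorly in a linear chain but can become much more reactive once labionin forms beside it. Local distortion probably outweighs the bulk of the quaternary carbon. Correct product may therefore be about one third labeled in an hour and mostly labeled in five, whichever spectrometer reads it.

Evaluate the candidates in this order.

1. Score cyclization without relying on the thiol. Look for absence of the +57.02 Da iodoacetamide adduct and for suppressed fragmentation within the rings. Then hydrolyze and derivatize shortlisted products for LC-MS, which distinguishes labionin from isobaric lanthionine plus Dha. Base the ranking on these results.
2. Prepare a linear reference with alanine at the ring-forming serine and cysteine positions, and verify that its threonine is dehydrated. Do not remove the threonine to make a control, since that can divert cyclization to lanthionine.
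3. Ensure that the Dhb is available. Some synthetases attach histidine to it with no mass change, so protect that histidine or substitute alanine.
4. Incubate products and reference at about 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Desalt and spot promptly at one and five hours. Forcing the reaction could erase the contrast.
5. From the parent and +78.01 Da peak areas, calculate f = adduct/(adduct + parent), assuming comparable ionization. Check that k = −ln(1 − f)/t is similar at both times.

Keep variants whose verified labionin product accumulates one adduct steadily. A blank well proves neither cyclization nor absence of Dhb. The expected rates come from a single scaffold, so establish your own with one authenticated product and the linear reference before setting plate thresholds.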